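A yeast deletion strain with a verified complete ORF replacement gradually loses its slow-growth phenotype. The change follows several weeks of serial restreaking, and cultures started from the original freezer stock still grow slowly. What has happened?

The strain has almost certainly picked up a suppressor. The deleted ORF cannot revert, but a second-site mutation or an extra chromosome can compensate, and repeated restreaking selects those faster cells.

Go back to the freezer stock, streak fresh for each experiment, and pick typical small colonies. Recheck any results from the passaged cultures. For a very sick deletion, keep a heterozygous diploid or a covering plasmid.

To confirm, first PCR the fast isolate for the deletion junctions and the ORF, which excludes wild-type contamination. Then cross it to wild type and dissect tetrads. A single unlinked suppressor gives roughly equal numbers of fast and slow deletion spores. Freeze that isolate too, since sequencing it alongside the original, including read depth for aneuploidy, could reveal something about your gene's function.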